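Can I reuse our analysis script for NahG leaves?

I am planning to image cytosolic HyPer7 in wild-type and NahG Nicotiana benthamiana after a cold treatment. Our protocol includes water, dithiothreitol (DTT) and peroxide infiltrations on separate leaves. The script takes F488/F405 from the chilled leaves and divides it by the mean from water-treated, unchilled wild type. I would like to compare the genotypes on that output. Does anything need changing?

Your script is fine. NahG causes trouble when a DTT reading is used as the calibration minimum, because DTT raises the ratio in its cytosol and plasmodesmata. Subtracting that inflated value makes the tissue look less oxidised than it is.

Your denominator, though, is the wild-type water mock, and the DTT goes into separate leaves. Whatever it does there, it never enters the numbers you are comparing. Run the script unchanged and report both genotypes as ratios relative to wild-type mock.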